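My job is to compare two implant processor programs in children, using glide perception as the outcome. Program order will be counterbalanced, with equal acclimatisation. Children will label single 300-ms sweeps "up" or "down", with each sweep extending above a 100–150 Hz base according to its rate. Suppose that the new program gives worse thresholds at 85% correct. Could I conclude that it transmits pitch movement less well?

Practice effects are the obvious worry, but counterbalancing spreads them over both programs. What bothers me more is that the conditions might differ in a second quantity that enters the outcome. A gap in that quantity would pass for a gap in the one I care about. I remember this from calcium imaging, where hippocampal neurons expressing the activity gene Fos give less fluorescence per spike in slices. Nobody knows why, but their firing in living animals is probably undercounted as a result.

For me, the second quantity is how high a sweep sounds. Listeners use height in up/down answers despite roving, so steep falls get called "up" and the top of the curve sags. If the new program made height more salient, its 85% threshold could worsen with no loss of sensitivity. I don't know that it does, but I could end up rejecting a good program.

I need trials in which height cannot favour an answer. Under each program I'll play a reference, then its copy and reversal in random order over the same range, and ask for the odd one out. Rates will reach 11 octaves/s, as implanted children's thresholds average about 2.5. I'll fit rises and falls separately with a 0 ± 30% lapse prior, and compare programs at d′ = 0.77, further from the plateau.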